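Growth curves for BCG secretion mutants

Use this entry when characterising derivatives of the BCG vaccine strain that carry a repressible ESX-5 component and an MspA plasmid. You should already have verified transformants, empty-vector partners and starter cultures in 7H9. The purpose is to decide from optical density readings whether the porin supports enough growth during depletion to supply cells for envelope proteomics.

1. Prepare the base without copper or zinc, because either at its 7H9 level can inhibit a porin-bearing knockdown and obscure rescue.
2. Omit iron initially, but restore 40 mg/L ferric ammonium citrate if growth is poor, as it should be tolerated.
3. Compare unrepressed knockdowns with and without MspA in that medium. A lag with porin suggests metal sensitivity, which wild type carrying MspA can miss.
4. Reintroduce each metal separately at its 7H9 concentration, because this behaviour is known from one M. tuberculosis strain and needs confirming in BCG.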